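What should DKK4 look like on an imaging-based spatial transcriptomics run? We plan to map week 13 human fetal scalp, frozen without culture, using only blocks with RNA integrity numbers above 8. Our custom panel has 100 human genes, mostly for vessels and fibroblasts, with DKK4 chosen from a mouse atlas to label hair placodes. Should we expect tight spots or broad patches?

**Best answer:** Most people would ask about degradation, but your integrity cutoff covers that. I'd look at the cell label taken from another animal's atlas. Species can build an organ with the same pathway while expressing different targets of it. With DKK4 as your only label, you could annotate real placodes as ordinary epidermis.

Expect neither spots nor patches. Although abundant in mouse placodes, DKK4 is essentially undetectable by RNAscope in uncultured human fetal skin, and nobody knows why. The evidence is limited, but I suspect your platform will also show background.

Add EDAR, FGF20 and SHH before ordering. Then include sections of human skin cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, beside a vehicle control. These should give clear and weak DKK4 signal, respectively. If they do, and native EDAR-positive placodes are blank, report DKK4 as below detection. If stimulated skin is blank too, troubleshoot the probes and stimulation first.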